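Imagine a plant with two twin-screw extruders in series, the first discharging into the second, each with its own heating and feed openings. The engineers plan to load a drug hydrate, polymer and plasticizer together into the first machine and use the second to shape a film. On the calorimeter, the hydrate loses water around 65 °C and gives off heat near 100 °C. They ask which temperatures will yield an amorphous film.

Give those machines different jobs. The exotherm suggests that dehydration leaves a disordered solid, which could recrystallize in the first barrel before the polymer softens. So let machine one melt only polymer and plasticizer. Cool that stream to around 65 °C, with enough plasticizer to keep it mixable. In machine two, meter in the hydrate right before a strong kneading block, and stay cool through the die. Now fluid polymer surrounds the drug as its lattice collapses. This arrangement is unproven, so check the film under polarized light against an anhydrous control.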